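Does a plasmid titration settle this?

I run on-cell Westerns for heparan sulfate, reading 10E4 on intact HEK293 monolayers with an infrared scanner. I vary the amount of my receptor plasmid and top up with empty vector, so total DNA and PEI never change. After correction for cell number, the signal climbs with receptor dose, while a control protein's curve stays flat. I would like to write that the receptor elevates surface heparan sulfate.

Cells exposed to PEI internalize heparan sulfate proteoglycans, so the bottom of your curve may lie below their normal level. More receptor could simply prevent more of that loss. This would give a rising curve and a flat control even though PEI never varies.

Repeat both titrations with Lipofectamine next to the PEI series, and leave several monolayers untreated. Look first at the lipid wells containing only empty vector. They must read like the untreated wells, or you need another approach, such as inducible expression. Check that surface receptor levels are comparable between reagents with an antibody that does not recognize heparan sulfate. Then subtract background, correct for cell number and divide each point by its own reagent's vector value, across independent transfections.

Plot the signals before that division too, with untreated cells as a horizontal line. Your sentence is supported if both curves climb above it. If only the PEI curve rises, approaching the line from below, describe a PEI-dependent effect suggestive of protection. Such protection is sparsely documented, so let this comparison decide.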